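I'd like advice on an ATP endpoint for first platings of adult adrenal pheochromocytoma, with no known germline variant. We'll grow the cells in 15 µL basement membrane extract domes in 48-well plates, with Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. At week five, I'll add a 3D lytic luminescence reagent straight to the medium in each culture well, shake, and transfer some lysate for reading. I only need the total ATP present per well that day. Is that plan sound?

Adding the reagent straight to the medium means that you lyse everything in the well together. These cultures grow organoids outside the dome, which matters when only the dome is imaged or collected. Your lysate already includes the dome, the floor and anything suspended, so go ahead as planned.

Bring the plate to room temperature, add the specified reagent volume, and shake and incubate as the manufacturer directs. Read equal aliquots in an opaque plate, subtract a cell-free matrix and medium blank, and use ATP standards and the total lysate volume to report ATP per well.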